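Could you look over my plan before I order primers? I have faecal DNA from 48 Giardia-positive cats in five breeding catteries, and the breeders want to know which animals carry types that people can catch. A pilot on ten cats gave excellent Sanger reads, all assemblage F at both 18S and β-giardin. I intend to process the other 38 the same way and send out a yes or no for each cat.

The customary approach accepts two matching host-adapted sequences as a negative, and its weakness is that both PCRs can overlook the same assemblage. With 18S and β-giardin, that is often B. A cat carrying F and B together can give exactly the excellent reads you describe. Your ten pilot cats have F, but their zoonotic status is still open.

Order primers for glutamate dehydrogenase (GDH) too, because it can pick up B that your pair leaves behind. Be prepared for it to fail on many extracts, perhaps most, and consider triose-phosphate isomerase or assemblage-specific PCRs as further cover. Make sure your 18S product spans the 5′ sites that identify F.

Screen with 18S, then run the remaining assays on all 48 cats, including the pilot group. Keep every assemblage that any locus returns. Read a conflict as a likely co-infection instead of siding with the majority, and retest surprises, since contamination or recombination could be responsible.

Above all, offer the breeders three possible results. A cat is "yes" when any locus convincingly shows A or B. It is "no", explained as none detected, when assays that can expose both A and B in mixed DNA have worked on its sample and found neither. It is "undetermined" when you have only F and those assays failed or were skipped. Two F sequences plus a failed GDH belong in that last group.

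What we know about these preferences rests on small numbers, and your primers may behave differently. For each assay and assemblage, calculate the cats detected by that assay divided by the cats detected by any assay. Treat the answer as optimistic, because cats missed by everything never enter it. Better still, mix known A or B DNA into F DNA and see what each assay recovers.

Present the overall proportion as a lower bound, together with how many cats remain undetermined. Tell the breeders that a positive result does not demonstrate spread to people.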